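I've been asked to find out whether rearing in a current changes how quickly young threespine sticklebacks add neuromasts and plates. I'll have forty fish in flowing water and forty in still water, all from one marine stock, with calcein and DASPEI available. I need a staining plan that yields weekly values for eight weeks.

Weekly values tempt me to reuse each fish. But then every reading follows a different amount of previous staining, and any loss of detection would be built into my curves.

Here the doubtful reading is the neuromast count. Repeated DASPEI reportedly makes labelling unreliable, and nobody knows why or how soon. Missed organs would flatten both curves, perhaps hiding a real response to flow. Other labs have had mixed results, so I should test this before ever relying on restained fish, comparing them with stage-matched, first-time siblings across all eight weeks.

For now, I'll split each treatment. Eight individually housed fish will supply plate histories, with 0.2% calcein for 10 minutes weekly and no DASPEI. The other 32 will supply neuromast counts, four per week. Each gets calcein, then 0.025% DASPEI for 15 minutes a day later, and is rinsed, imaged and retired.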